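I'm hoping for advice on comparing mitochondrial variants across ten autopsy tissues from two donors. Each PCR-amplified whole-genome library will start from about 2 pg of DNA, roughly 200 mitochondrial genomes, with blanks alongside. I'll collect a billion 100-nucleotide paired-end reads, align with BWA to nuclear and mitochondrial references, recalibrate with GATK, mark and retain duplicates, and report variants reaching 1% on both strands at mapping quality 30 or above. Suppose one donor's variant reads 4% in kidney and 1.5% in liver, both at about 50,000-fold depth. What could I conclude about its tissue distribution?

At face value, kidney carries nearly three times as much of the variant as liver, and about 2,000 variant reads against 750 looks decisive.

That precision requires each read to represent a separate starting molecule. Your libraries begin with only about 200 mitochondrial genomes, so with duplicates retained, each is counted roughly 250 times at that position. The comparison is really about eight variant molecules against three. Rough 95% intervals are 2–8% for kidney and 0.3–4% for liver, and two tissues both at 2.75% would give a gap this large about one time in five or six. Library losses and uneven amplification widen the uncertainty further. Blanks and strand filters cannot fix this, and removing duplicates would reveal the shortage of molecules without curing it.

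Make independent replicate libraries from nanograms of DNA, ideally with molecular barcodes, or measure the site by digital PCR on thousands of copies. Until then, the variant is provisionally detected in both tissues, but you cannot conclude that its frequency differs between them.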